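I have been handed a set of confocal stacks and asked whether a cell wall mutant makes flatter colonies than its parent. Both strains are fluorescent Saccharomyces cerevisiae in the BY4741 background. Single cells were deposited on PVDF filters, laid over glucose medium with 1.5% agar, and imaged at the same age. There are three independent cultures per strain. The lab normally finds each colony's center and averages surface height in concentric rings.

Can I trust ring averages here? They require colonies that are roughly the same in every direction. With motile E. coli on filters I would be wary, because the cells can use their flagella on the membrane however firm the agar beneath it is. That produces irregular colonies, and I would want a ΔfliC parent before comparing shapes.

These are budding yeast, though. They have no flagella and do not swim, so that source of asymmetry is absent. There is nothing to engineer, and I can use the stacks I was given.

I will follow the lab's routine. I will segment the outer surface, take the filter as zero height, and glance over the outlines for merged or damaged colonies. Then I will locate the centers and calculate mean height in each ring. Since "flatter" could mean lower, wider or less steep, I will report peak height, diameter and local slope. Finally, I will summarize colonies within each culture and judge the strain difference against the variation among cultures.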